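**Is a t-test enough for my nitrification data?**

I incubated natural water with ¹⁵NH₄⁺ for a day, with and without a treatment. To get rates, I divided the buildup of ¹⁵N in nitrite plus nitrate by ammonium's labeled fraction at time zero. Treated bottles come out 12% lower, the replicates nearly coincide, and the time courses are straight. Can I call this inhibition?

You know the labeled fraction only at time zero. Communities keep releasing unlabeled ammonium, and faster release in treated bottles could explain your whole 12%. Replicates share that bias and the lines barely bend, so a t-test cannot settle it.

Measure ammonium's ¹⁵N fraction throughout each treatment, and divide each slope by its own time-averaged fraction. Alternatively, run parallel bottles with ¹⁵NO₂⁻ and unlabeled ammonium, measuring production of unlabeled nitrite, including what passes on to nitrate. Claim inhibition only if the decrease survives one of these checks.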